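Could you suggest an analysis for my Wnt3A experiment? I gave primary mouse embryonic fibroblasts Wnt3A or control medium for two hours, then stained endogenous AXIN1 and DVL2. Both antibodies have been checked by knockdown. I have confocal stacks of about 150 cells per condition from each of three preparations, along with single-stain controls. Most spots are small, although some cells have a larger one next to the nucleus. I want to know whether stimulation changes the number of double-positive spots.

Ordinary object-based colocalization will answer this. I would plan differently for HEK293 cells, where adenoviral E1B-55k can pack AXIN1, DVL2, APC and tankyrase into a large perinuclear aggregate even at endogenous expression. Not every lab sees that clearly, so it is something to check by co-staining and knockdown if you ever move to that line. Your primary fibroblasts carry no E1B-55k, so it cannot account for your larger spots.

1. Use the single-stain controls to check bleed-through, and confirm that the channels are aligned.
2. Set thresholds from your negative controls and hold them constant across treatments.
3. Segment spots in three dimensions and apply one overlap rule throughout. Keep the larger spots, since their location is no reason to reject them.
4. Estimate chance overlap by randomizing spot positions within each cell's cytoplasm.
5. Calculate double-positive spots per cell, then compare Wnt3A with control using the three preparations as paired replicates.

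Record the diffuse signal as well. Complexes can fall below confocal resolution, so a cell with few visible spots may still contain many.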